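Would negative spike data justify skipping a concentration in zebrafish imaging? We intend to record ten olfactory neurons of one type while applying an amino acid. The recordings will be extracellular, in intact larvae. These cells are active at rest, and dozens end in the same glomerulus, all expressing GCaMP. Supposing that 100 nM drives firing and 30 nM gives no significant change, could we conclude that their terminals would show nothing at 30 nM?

Best answer: Many would worry about washing out the cells' signaling machinery, but extracellular recording leaves their contents in place. Look instead at the jump from one cell per measurement to dozens. Wherever similarly tuned inputs fluctuate independently, their combined response is more reliable than any one alone.

Your glomerulus offers that combination on every trial, so skipping 30 nM could leave you reporting too high a threshold.

You can't infer an imaging null from those recordings. Fly olfactory terminals can show responses missed even by averaged spike data, probably for this reason, although support is narrow and fish need their own test. Take a plausible rate increase from your confidence interval and dose-response curve, divide by the trial-to-trial standard deviation, and multiply by the square root of the axon count to estimate best-case detectability. Then image vehicle, 30 nM and 100 nM, averaging whole-glomerulus ΔF/F within each larva. A genuine signal should rise in that order. For any later claim that a treatment alters sensitivity, compare spike curves too, because terminal calcium may shift independently.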